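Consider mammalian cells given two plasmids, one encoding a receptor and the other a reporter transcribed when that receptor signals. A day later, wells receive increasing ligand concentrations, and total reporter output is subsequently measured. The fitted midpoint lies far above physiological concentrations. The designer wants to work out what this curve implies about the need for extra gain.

A well sums its cells: Y(c) = Σ f(c, Rᵢ, Nᵢ), where c is ligand concentration and Rᵢ and Nᵢ are cell i's receptor and reporter copies. Transient copies vary widely, so the midpoint reflects delivery as well as design. Changing DNA doses shifts the average without removing the spread. This probably explains why transient EC50 can be over a hundredfold higher, though the mechanism and generality are unproven. Therefore, integrate at least the receptor by transposon, select for about ten days, and measure the pool's EC50 beside transient cells. Amplify only if stable cells still miss physiological concentrations.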